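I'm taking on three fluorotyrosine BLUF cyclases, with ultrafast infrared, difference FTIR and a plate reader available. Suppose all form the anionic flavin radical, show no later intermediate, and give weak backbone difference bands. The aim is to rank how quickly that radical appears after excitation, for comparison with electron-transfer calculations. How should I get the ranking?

These proteins would look stalled on per-pulse and subtracted signals, which can miss a rare, persistent product or a population that's on beforehand. That is probably why a cyclase with such spectra can still be an efficient catalyst under steady light.

For that to mislead me, though, I'd have to infer activity from missing bands. My quantity is the appearance rate of a band I can see. Any of these variants might make plenty of cAMP under a lamp without changing how fast its flavin accepts an electron.

Ordinary time-resolved infrared will do. I'll use matched buffer, temperature and excitation, refresh the sample between shots as usual, and follow the band near 1515 cm⁻¹. Then I'll fit its rise and decay together with the excited-state decay, and rank the formation rates with their uncertainties.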